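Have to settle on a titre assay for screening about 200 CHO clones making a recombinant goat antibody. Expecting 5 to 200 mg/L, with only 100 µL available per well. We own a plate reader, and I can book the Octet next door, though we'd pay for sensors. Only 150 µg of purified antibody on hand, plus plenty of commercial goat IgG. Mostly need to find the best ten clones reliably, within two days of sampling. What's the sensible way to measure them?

I'd use a goat IgG sandwich ELISA, which takes a day and only a few microlitres. Choose anti-Fc capture to avoid counting free light chain, and avoid milk or ordinary BSA blockers, since bovine IgG can cross-react.

Run 1:1,000 and 1:10,000 dilutions against roughly 2 to 200 ng/mL standards on every plate. Commercial goat IgG is fine for ranking. Use a few micrograms of your purified antibody beforehand to check parallelism and establish a correction factor.

On day two, retest the top 30 together in triplicate, and compare titres with cell counts before choosing ten.

The Octet is better if hands-on time matters more than sensor cost. Use regenerated protein G sensors, because goat IgG binds protein A poorly, and dilute samples and standards into matching medium.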